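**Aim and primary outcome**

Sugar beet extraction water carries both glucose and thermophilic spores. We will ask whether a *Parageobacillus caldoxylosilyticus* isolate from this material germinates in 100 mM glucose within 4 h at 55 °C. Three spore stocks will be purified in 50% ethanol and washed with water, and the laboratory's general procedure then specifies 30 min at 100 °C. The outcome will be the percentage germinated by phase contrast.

**Analysis and interpretation**

A low count from the heated stocks alone could wrongly label this isolate as unable to respond to glucose. In reference strains of *Parageobacillus* and *Geobacillus*, ethanol or heat alone activates spores, whereas ethanol followed by heat essentially abolishes sugar germination. For this different species, we will treat the combination as a risk.

Each stock will therefore be divided, and only one half heated and chilled. Both halves will receive glucose in 25 mM HEPES, pH 7.4. We will score 100–150 spores per half, calculate 100 × (dark + grey) / total, and compare halves within each stock without pooling them.

If neither half responds, we will assay heated spores washed only in water, review sporulation conditions, and plate on rich agar before describing any stock as dead.

If the isolate behaves like its relatives, the unheated halves will germinate and the heated halves will stay bright. Unless germination after heating is both good and no lower, we will drop that step and report the unheated percentage as the primary outcome.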